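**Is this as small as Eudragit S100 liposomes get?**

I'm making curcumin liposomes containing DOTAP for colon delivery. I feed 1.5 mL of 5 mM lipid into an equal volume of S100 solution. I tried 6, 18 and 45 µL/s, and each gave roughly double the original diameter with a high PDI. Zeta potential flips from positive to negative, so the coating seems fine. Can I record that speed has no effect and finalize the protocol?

**Accepted answer**

Try getting all the liposomes in within a few seconds first. Addition time is volume divided by rate, so yours ranged from 250 down to 33 seconds. In each case, negative coated vesicles shared the vial with incoming positive ones, which probably glued them together. Those clumps can give a perfectly good zeta reading.

Use 2.5 mg/mL S100 in 100 mM phosphate, pH 8, stirring at 1000 rpm on ice. Make replicates at 18 µL/s, at 250 µL/s (six seconds) and with one brisk pipette stroke, then keep stirring for 30 minutes. Choose whichever reliably stays nearest your uncoated size and PDI. Write "no effect" only if even the pipette stroke is no better.

Should aggregates survive, stir harder, lower the lipid concentration or raise the DOTAP fraction. Also vary S100 alone in both directions. A shortage causes clumping, but gains above 2.5 mg/mL are unestablished.

Support for fast addition comes from a single bench formulation, and the best rate is unknown. Inspect your winner by electron microscopy, since a low PDI can hide clusters.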